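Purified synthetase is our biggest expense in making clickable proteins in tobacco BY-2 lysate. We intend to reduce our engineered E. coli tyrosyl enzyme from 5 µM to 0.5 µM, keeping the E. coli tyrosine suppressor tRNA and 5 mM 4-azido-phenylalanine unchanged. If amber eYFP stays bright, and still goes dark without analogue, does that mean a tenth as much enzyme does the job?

No, because that mixture gives analogue-dependent fluorescence in BY-2 lysate even with zero added enzyme. Start your dose series at zero, holding everything else constant, and include amber-free eYFP. After blank subtraction, calculate each dose's benefit as (signal at that dose − signal at zero)/amber-free signal. Only a repeatable increase shows that the enzyme is doing something.

The protein made without enzyme may or may not carry the azide. Click-label equal amounts of product across the series, including zero, and choose the cheapest condition that supplies enough labeled protein.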